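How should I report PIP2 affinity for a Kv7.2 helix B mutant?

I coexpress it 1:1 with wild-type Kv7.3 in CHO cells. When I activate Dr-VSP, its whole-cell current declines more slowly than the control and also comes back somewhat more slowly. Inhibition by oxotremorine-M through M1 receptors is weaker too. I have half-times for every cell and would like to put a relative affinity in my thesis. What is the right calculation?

You need another measurement before you know even the direction. Your observations are compatible with a mutant that requires more PIP2. Slower exchange both ways could blunt the VSP and M1 responses alike, and a dissociation constant built from your two rates could still wrongly indicate tighter binding.

Look at your raw amplitudes first. Are the mutant currents small? Then run four groups: wild type and mutant, each with and without PIP5K to raise PIP2. Keep your 1:1 ratio and channel DNA constant, measure density at +40 mV, and calculate:

F = mean pA/pF with PIP5K / mean pA/pF without it.

Expect wild-type heteromers to gain roughly half again, but use your own control and bootstrap the difference. Low basal current, larger F and complete rescue, with normal surface expression, support lower apparent affinity. Robust basal current and smaller F support higher affinity. Partial rescue is ambiguous. Either way, present your half-times as kinetic properties.

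The precedent covers just one residue, the exchange explanation is unconfirmed, and rescue also reflects gating. If the chapter depends on this, add diC8-PIP2 concentration-response curves from excised patches.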